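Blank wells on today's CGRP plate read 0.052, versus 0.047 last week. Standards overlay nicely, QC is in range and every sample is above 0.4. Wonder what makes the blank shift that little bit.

A shift of 0.005 is ordinary variation between runs, and nothing is wrong with the plate. Much of a blank around 0.05 is simply the absorbance of the plastic and liquid, with a little background colour on top, so it takes very little to move the third decimal place.

The usual contributors, roughly in order of likelihood, are these:

1. Development differs slightly. A warmer room or an extra minute or two in substrate gives a little more background colour.
2. Washing leaves slightly different traces of enzyme conjugate behind, depending on the soak time and how well the wells drain.
3. The optics vary. Differences in the plastic, the meniscus or the reader itself can each account for a few thousandths, especially when only two blanks are averaged.
4. The substrate is a week older and may have picked up a trace of colour, if it came from the same bottle.

The difference is at most about 1% of the lowest sample signal, and the standards and QC show that the assay is behaving. Subtract today's blank as usual and use the results. It would only be worth trying fresh substrate and checking the washer if the blank climbed steadily over several runs or exceeded the kit's limit.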